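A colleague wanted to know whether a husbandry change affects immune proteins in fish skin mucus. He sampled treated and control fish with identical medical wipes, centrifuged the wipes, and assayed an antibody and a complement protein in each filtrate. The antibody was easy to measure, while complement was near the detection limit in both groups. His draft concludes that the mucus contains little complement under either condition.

That conclusion must wait until he knows whether complement comes out of the wipe. An absorbent can release one protein and retain another, so a good antibody signal does not vouch for complement. Identical handling does not help if it drives both groups below detection. In salmon, wipes favour specific IgM over C5, gauze favours C5 over IgM, and cotton loses both, although this pattern rests on few products.

He should scrape mucus from spare fish and split every sample into 300 µL aliquots. One goes into a 0.45 µm spin filter without absorbent, and the others go into filters holding comparable amounts of each candidate. After ten minutes at 13,000 × g and 4°C, he should assay matched filtrates together against a dilution curve.

Percentage recovery is 100 × concentration with absorbent / concentration without it. He should choose a material for each protein that recovers it well in both weak and strong samples. If his wipes fail for complement, he needs to resample, because no multiplier can rescue undetectable readings.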